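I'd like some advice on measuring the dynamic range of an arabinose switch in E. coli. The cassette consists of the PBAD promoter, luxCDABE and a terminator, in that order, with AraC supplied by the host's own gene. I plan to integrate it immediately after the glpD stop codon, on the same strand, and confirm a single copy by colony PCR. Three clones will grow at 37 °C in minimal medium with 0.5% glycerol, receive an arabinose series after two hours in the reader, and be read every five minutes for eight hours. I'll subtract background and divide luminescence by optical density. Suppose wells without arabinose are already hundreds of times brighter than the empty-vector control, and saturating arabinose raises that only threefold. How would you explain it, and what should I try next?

PBAD is normally tight without arabinose, especially at single copy, so that much light suggests transcription from somewhere else. Your insertion site supplies it. Growth on glycerol relieves GlpR repression and strongly induces glpD, and your cassette sits on the same strand, between its stop codon and its normal termination point. RNA polymerase will continue through PBAD into luxCDABE, which has its own ribosome binding sites. AraC won't stop that, and your only terminator comes after lux.

Arabinose then adds PBAD output to an already high baseline, compressing the ratio. All three clones would share this, and subtracting the empty-vector background won't remove it. You can check by growing uninduced cells on succinate, where luminescence per OD should fall sharply. Glucose would be less informative because it also represses PBAD.

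The threefold range most likely reflects readthrough from glpD and greatly understates the switch's range. Put a strong double terminator upstream of PBAD, ideally also moving the cassette to a neutral site, and repeat the arabinose series.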